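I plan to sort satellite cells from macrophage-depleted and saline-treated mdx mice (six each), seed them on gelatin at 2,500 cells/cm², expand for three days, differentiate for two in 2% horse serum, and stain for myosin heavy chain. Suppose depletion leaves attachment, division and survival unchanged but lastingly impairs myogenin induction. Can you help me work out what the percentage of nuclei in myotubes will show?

The percentage of nuclei in myotubes will be lower in cultures from depleted mice than in those from saline controls.

Myogenin drives terminal differentiation, including expression of myosin heavy chain and the fusion machinery. Because the impairment is lasting, it will persist through the three days of expansion. After two days in horse serum, controls should have formed multinucleated, myosin-positive myotubes, while the depleted group should show fewer, smaller myotubes and more myosin-negative single cells. The size of the gap depends on how severely induction is impaired.

Sparser cultures also fuse less, so density would matter if the depleted group reached the medium switch with fewer cells. Here, however, you seed equally, and attachment, division and survival are unchanged, so both groups will enter differentiation with comparable numbers of fusion partners. The total nuclei per field, which you already count for the denominator, will show this.

Comparing the six mouse-level means per group, you can read the lower fusion index as a real differentiation defect carried by the cells.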